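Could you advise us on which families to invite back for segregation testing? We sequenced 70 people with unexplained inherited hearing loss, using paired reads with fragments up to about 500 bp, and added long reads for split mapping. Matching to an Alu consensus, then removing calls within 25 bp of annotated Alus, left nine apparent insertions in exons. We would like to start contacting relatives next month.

Refilter the raw calls first. Discard any within 200 bp of a 7SLRNA annotation. Alu derives from 7SL, so those loci mimic insertions and escape your Alu-only mask.

Next, widen the Alu padding to your 500 bp fragment length for calls supported only by pairs, since normal pairs can reach existing Alus from that far. Exempt long, uniquely anchored split reads from this padding, because fragment length doesn't affect them.

These widths are provisional, so check that calls no longer pile up outside them. Confirm each remaining exonic insertion by PCR before contacting anyone.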